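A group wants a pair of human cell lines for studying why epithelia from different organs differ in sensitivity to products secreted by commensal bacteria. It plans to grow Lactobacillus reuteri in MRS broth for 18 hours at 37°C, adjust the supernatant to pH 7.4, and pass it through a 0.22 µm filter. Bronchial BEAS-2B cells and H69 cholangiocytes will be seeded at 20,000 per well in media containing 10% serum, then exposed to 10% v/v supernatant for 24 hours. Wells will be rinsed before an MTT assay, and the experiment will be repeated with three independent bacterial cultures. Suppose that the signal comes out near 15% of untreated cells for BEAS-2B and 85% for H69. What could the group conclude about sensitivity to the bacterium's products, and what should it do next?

The tempting reading is that bronchial cells are more sensitive to what L. reuteri secretes. Acidity is an unlikely alternative because you neutralize the supernatant, and filtration removes the bacteria. Rinsing makes direct reduction of MTT by the supernatant unlikely, while normalizing each line to its own untreated wells accounts for different baseline signals. Serum can change BEAS-2B differentiation, which limits generalization to the airway, but it is present in the untreated wells too.

The broth is harder to dismiss. Treated wells receive 10% spent MRS for a full day, and untreated wells receive none. Losing a tenth of the culture medium should hardly cause such a large drop, but MRS also brings acetate, ammonium citrate, manganese, Tween 80 and concentrated digests. Standard MRS contains 5 g/L sodium acetate, so the cells would receive about 5 × 0.10 = 0.5 g/L before counting anything the bacteria made. Neither neutralization nor filtration reliably removes these ingredients, and rinsing cannot undo injury.

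Nor can you assume that the broth affects both lines equally. Cholangiocytes are adapted to bile and might tolerate this mixture much better than bronchial cells. MRS alone could therefore produce the whole pattern, and three independent cultures would simply reproduce it, since all contain the same broth.

You could conclude that spent MRS lowers the MTT signal much more in BEAS-2B than in H69 under these conditions. You could not yet attribute that difference to bacterial products, or to organ of origin.

Before adopting this pair, repeat the comparison with uninoculated MRS from the same batch, incubated, adjusted and filtered identically. Run it beside the supernatant on both lines, at 10% and a few matched lower doses. If plain broth reproduces the gap, the pair is reporting broth tolerance. If the gap persists at a dose where plain broth leaves both lines near their untreated values, you have a difference caused by bacterial growth that is worth pursuing.

I suspect that broth will explain a substantial part of the BEAS-2B loss, although I am only moderately confident. I am sure that the present design cannot tell you.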